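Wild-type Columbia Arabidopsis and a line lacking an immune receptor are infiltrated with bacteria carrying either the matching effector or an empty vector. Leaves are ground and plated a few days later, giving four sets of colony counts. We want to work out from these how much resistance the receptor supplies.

Define protection as P = mean log10 count(empty vector) − mean log10 count(effector). Knockouts retain backup defenses, so P(wild type) − P(knockout) captures only what those cannot replace. If backups fail at a lower temperature than the receptor, measure between the two limits.

For RPS4, the difference is near zero at 22°C, partly because Columbia's SNC1 compensates. At 24°C, the knockout is fully susceptible while wild type resists. Therefore grow and infect near 24°C, and retest null results across temperatures before inferring redundancy. Laboratories disagree, so verify this window yourself.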